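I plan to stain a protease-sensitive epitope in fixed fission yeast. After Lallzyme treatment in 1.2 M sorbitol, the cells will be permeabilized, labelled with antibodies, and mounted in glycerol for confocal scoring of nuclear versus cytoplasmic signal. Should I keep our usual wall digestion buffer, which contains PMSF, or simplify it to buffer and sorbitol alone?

Bursting is the common fear with wall removal, but your cells are fixed and osmotically supported. What catches my eye is the inhibition of a contaminating enzyme, which can backfire if a later step relies on its work.

That seems to happen in expansion microscopy with only 3 U/ml proteinase K. Lallzyme's protease probably helps free the cell to swell, and PMSF leaves expansion incomplete. There, one keeps the protease active and protects fluorescent tags by omitting early detergent and adding 0.05% glutathione to the gel.

Your cells go into glycerol at their natural size. Nothing has to stretch, so there is no homogenization for the protease to assist, while it could damage your epitope. Keep your usual buffer with PMSF, and stain as planned.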